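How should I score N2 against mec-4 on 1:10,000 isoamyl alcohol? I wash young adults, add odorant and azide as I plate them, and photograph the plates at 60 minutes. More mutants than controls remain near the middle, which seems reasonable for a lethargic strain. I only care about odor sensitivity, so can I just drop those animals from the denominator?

That will not be enough. Washing leaves mec-4 clumped for around 15 minutes, so even mutants that leave the middle meet an older gradient.

Rerun with both strains on odorless, azide-free plates for 15 minutes, and confirm that they have separated. Then spot odorant and solvent, adding azide to both 5 minutes afterward. At a fixed time beyond 2 hours, calculate (odor − control) / (odor + control) from worms paralyzed at the spots.

The size of this bias is unmeasured, so compare both schedules if you need to know it.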